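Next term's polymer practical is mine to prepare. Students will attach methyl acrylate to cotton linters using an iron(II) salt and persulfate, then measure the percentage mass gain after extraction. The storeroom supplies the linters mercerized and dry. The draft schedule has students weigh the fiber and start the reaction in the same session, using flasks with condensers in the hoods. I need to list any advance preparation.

The weighing has to move a day earlier. Dried, mercerized fiber may hardly graft at all, probably because collapsed pores hide its reactive sites. I will have each 0.5 g portion stirred in 100 mL of water for 24 hours at room temperature, then reacted in that water with equimolar iron and persulfate. Students might blame a failure on air, but nitrogen cannot swell fiber and should be unnecessary with condensers. Cotton's requirements are uncertain, so I will first replicate soaked and unsoaked runs, lengthening the soak until the gain levels off.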